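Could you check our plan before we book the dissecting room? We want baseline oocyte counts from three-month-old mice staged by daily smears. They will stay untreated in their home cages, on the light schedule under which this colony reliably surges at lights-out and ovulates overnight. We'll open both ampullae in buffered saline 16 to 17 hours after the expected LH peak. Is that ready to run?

With one look at a passing event, I first ask whether the evidence could already have left. For oocytes, that requires ovulation far enough ahead of schedule for them to travel out of the ampulla. This apparently happens in some mice stressed on proestrus, which are then mistaken for animals that never ovulated.

Your females receive nothing to shift their schedule, and that schedule is already known under your lighting. You will be collecting a few hours after ovulation, when the oocytes are still clustered in their cumulus within the swollen ampulla. Book the room, puncture both ampullae and add the two counts for each mouse.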